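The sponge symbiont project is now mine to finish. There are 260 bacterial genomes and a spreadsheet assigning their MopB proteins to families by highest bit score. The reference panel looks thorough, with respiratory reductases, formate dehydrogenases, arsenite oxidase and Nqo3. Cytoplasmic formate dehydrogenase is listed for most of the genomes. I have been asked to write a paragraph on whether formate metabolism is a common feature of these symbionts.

All I can write so far is that formate dehydrogenase-like or Nqo3-like homologs are common. Bit scores measure overall resemblance, and the complex I subunit Nqo3/NuoG looks much like the enzyme despite having lost the cofactor. Its presence in the panel does not guarantee that symbiont copies will match it best. Sparse references probably make matters worse, although I do not know by how much. Any aerobes here are likely to carry complex I, so many rows could be affected.

Could I inspect just the weak hits? No, because a protein can score very well while missing the one residue that binds the metal. I have to look at that residue in every candidate.

1. I will return to the DNA, search it directly and translate each matching gene in full. Selenocysteine must survive translation and alignment, or I could discard real enzymes as truncated.
2. I will align the whole set alongside characterized catalytic and cofactor-less proteins, fixing the ligand column from a solved structure so that I do not pick an iron-sulfur cysteine.
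3. Candidates with cysteine or selenocysteine there will pass. Those that align cleanly and lack both will fail. Partial or ambiguous sequences will stay unresolved.
4. I will compare those decisions with tree placement and gene context, expecting formate dehydrogenase partners beside the enzyme and nuo genes beside NuoG. Repeatedly finding complex I without NuoG would send me back for more diverse references.
5. I will count genomes with at least one passing sequence and divide by 260. I will also give the value including unresolved candidates, the share of hits that failed and the revised family ranking.

I must not apply this residue rule across the spreadsheet. Other MopB enzymes use serine or aspartate, and AioA and IdrA work without a protein ligand to the metal. Even for passing sequences, my paragraph can claim only potential, since substrate, activity and direction remain untested.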